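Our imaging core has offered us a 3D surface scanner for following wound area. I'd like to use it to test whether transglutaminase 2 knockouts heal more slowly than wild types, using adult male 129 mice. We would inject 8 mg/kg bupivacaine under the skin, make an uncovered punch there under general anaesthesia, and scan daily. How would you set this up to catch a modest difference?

Your bupivacaine injection is what stands out. In these mice it slows early closure and can hide the knockout's delay, however precise the scanner or equal the dosing.

Labs report differing effects, so scan extra wild types randomised to drug or saline, expecting an early lag with the drug. Whatever they show, give your main cohort 0.9% saline instead, with general anaesthesia and uniform, vet-agreed pain relief. Wound the genotypes together, normalise blinded scans to day 0, and compare area under the curve across days 0–5.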